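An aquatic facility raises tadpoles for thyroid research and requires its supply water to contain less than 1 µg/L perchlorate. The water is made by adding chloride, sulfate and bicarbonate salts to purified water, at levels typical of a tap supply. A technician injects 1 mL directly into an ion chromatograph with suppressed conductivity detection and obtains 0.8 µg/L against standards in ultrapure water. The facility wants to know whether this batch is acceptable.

Clean standards give area A = kC, where k is the calibration slope and C is concentration. The salts' tail distorts perchlorate, leaving a measured fraction R, so samples give A = RkC. The reading, A/k, therefore equals RC, and C = reading/R, however precise the reading.

R falls with larger injections and lower concentrations, and can reach 0.5–0.7 here. That would imply about 1.1–1.6 µg/L, a probable exceedance needing confirmation.

Laboratories disagree, so measure R yourself at 1 mL. Spike matching perchlorate-free water at 1 µg/L and divide its area by the equal clean standard's.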